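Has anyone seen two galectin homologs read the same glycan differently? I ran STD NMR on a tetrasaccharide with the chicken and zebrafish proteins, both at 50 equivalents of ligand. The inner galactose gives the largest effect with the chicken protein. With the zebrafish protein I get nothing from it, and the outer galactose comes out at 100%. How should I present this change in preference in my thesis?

Before claiming a change, overlay each unfiltered off-resonance spectrum on the free sugar's, recorded in the same buffer at the same field and temperature. Binding can broaden a key residue until its STD disappears, even at 50 equivalents, so the outer galactose may have won by default.

If the inner galactose broadens selectively with the zebrafish protein, discard that percentage map. Describe the residue as probably involved, with unmeasurable STD, and conclude that both galactoses likely participate. If it stays sharp and the other lines do too, your comparison stands.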